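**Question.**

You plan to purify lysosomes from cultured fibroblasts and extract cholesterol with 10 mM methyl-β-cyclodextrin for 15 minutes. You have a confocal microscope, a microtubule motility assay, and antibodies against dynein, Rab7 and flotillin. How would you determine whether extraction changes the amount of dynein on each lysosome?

**Model answer.** Both available markers belong to the treated membrane. Division corrects a measurement only if the reference holds steady or shares just the unwanted variation. In calcium imaging, for example, two signals from one dye can fade unequally, making their ratio drift. Here, marker loss would exaggerate dynein.

On late phagosomes, extraction can halve Rab7 and flotillin while dynein remains and disperses. Ratios falsely double, and transport can fail without motor loss. Reports are mixed even there, so for lysosomes this is only a suspicion.

To test it, I would image individual lysosomes blind, at identical settings, across a dose series, and report each protein's intensity per organelle without dividing by another. Steady dynein with falling markers would confirm the problem. I would verify cholesterol removal with filipin and score motility separately.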